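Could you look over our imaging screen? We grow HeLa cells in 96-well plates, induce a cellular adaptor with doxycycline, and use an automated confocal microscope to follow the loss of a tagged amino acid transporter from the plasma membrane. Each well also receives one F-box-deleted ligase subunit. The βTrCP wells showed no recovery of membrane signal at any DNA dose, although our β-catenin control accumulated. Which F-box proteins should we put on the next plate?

Keep βTrCP in the running. Whether you use a microscope or a cytometer, its dominant negative can miss a dependent target at every dose. Your control validates it only for β-catenin. Evidence for such misses is narrow, so check genetically in your cells.

1. Divide uninduced by induced membrane signal within each condition, since the construct may shift the baseline. One means no downregulation.
2. Try MLN4924 and dominant-negative Cullin1. Rescue by both implicates an SCF ligase.
3. Most importantly, knock out βTrCP1 and βTrCP2 together, sequence every allele, and stably restore each separately. They may not be interchangeable: HIV-1 Vpu mainly uses βTrCP2. Dependence means the ratio falls toward one and recovers with add-back.
4. Image a ligase-binding adaptor mutant beside wild type in every line. Their gap should close in the knockout and reopen with add-back, unless the mutation also disrupts other partners.
5. Titrate the transporter, measure its total protein, and include dependent and insensitive targets.

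Move on if transporter removal persists in a verified knockout that rescues the dependent control.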